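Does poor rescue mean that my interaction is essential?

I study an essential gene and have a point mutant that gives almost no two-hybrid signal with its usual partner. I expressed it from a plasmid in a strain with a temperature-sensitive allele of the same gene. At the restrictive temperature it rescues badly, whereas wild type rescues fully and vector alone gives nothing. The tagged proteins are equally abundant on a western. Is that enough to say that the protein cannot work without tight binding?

Not yet, because your host may not be a null. A protein can lose its activity on heating and still bind its partner, leaving your mutant with a rival.

At simple equilibrium, the mutant's share of bound partner is (M/Km)/(M/Km + R/Kr). M and R are the free concentrations of mutant and resident protein, and Km and Kr are their dissociation constants. With equal free concentrations, a mutant that binds ten times more weakly gets only about a tenth. With the rival gone, the same affinity may be adequate. Your controls miss this, and even a blank two-hybrid result is compatible with good growth.

The first step below matters most.

1. Get rid of the resident protein, through a doxycycline-repressible chromosomal promoter or plasmid shuffling in a deletion strain. Show that it is gone with a western that resolves it from the plasmid product.
2. Repeat the rescue with unchanged constructs. Try to include a partly defective mutant with normal binding, which should behave similarly in either strain.
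3. Include the restrictive temperature, since your mutant might itself be heat sensitive.
4. Redo any activity measurements in the new strain, as reporters suffer the same bias.
5. Compare strains at matched temperature. Selective recovery of the weak binder suggests competition, and re-expressing the temperature-sensitive protein should then reverse it. If the defect stays, attribute it to the mutant.

If your protein forms dimers or larger assemblies with itself, retest mutants that rescue well too. Mixed assemblies can apparently sustain a mutant that cannot support life alone.

Published experience is thin and inconsistent, and competition is no concern if the resident protein is degraded or stops binding, so check your own case. Meanwhile, report poor complementation in this background, with competition as one possible explanation.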